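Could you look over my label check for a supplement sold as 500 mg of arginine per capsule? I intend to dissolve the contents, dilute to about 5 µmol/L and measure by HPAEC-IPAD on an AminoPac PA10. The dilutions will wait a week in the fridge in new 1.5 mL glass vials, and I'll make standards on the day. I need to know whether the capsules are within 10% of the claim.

The peak you integrate contains arginine plus anything else eluting that early, and unwashed glass contributes there. Expect roughly 0.6 µmol/L of apparent arginine when fresh and 2.4 after a refrigerated week, enough to put your dilutions about half too high. Fresh standards won't cancel that growth. This is established for only one supplier's glass on your column, so check yours by injecting water from glass and polypropylene, fresh and week-old, beside a low standard. For the label check, put capsule dilutions, standards and blanks in polypropylene vials.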